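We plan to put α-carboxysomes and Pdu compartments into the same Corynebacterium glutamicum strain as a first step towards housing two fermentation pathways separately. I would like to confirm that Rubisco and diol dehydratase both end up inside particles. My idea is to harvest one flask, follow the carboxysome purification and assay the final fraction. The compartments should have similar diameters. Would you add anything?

I would add the Pdu purification. Similar diameters do not ensure recovery together. When Salmonella LT2 makes this pair, carboxysome preparations show only Rubisco activity and Pdu preparations show only diol dehydratase activity, although both hold polyhedra of about 120–130 nm and carboxysome shell proteins. That pattern isn't established for Corynebacterium, but it makes a negative from your single fraction unsafe to interpret.

Why does it happen? Most likely the enzymes sit largely in different particles and each procedure picks out one kind, for reasons that are unknown. It is also possible that each procedure damages the other compartment. Your decision does not depend on which is right, because both explanations call for the same experiment.

Harvest your flask into two bottles. Process one by the standard carboxysome method and the other by the standard Pdu method, keeping each method's own lysis, buffers and spins. Equalise protein and run both enzyme assays on each product. If diol dehydratase turns up chiefly in the Pdu material, your original scheme under-reports it. Base your assessment of the strain on the two products together.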